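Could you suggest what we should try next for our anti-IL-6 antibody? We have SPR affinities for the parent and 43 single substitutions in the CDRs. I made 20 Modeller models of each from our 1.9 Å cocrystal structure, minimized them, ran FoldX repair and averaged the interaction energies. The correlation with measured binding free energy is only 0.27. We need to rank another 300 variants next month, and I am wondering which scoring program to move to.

Rebuild the same 44 complexes with Rosetta before dropping FoldX. Your 0.27 describes Modeller and FoldX together. Even with an excellent template and minimization, repair leaves the backbone in place, and averaging preserves errors common to all models.

Make about 20 Rosetta models per variant, keeping the template and minimization identical. Repair, score, average and correlate with ΔG = RT ln Kd again. Bootstrap over variants to compare builders, then confirm the better pairing on held-out variants. The gain can be large, but the evidence is narrow, so let your own comparison decide.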